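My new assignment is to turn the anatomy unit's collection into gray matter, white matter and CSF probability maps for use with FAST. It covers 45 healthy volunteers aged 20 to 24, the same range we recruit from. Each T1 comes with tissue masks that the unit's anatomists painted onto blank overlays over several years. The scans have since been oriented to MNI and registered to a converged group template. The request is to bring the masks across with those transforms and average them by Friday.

An average is only as trustworthy as its source labels, so where did these come from? Had they been produced by FAST starting from MNI tissue priors, I would expect a common bias that pooling would retain, and I would start over with prior-free segmentations.

These were drawn by hand on empty overlays. No atlas supplied a first guess, and orienting the images to MNI afterward only moved them. That bias had no way in, so the straightforward plan holds.

I will transform each of the three masks into template space, confirm that they sit properly on the anatomy, and calculate each tissue's probability as the sum of its warped masks divided by 45. The three probabilities should total about one inside the brain. Routine checks for skipped slices and failed registrations still apply.

With the finished maps I'll include usage instructions: register them to the new volunteer, pass the transform through `-a` and the maps through `-A`, and set `-P` to use them beyond initialization. Friday looks achievable.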